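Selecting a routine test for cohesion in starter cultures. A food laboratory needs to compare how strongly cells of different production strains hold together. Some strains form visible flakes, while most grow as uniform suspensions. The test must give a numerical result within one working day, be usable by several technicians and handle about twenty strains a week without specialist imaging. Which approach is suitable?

I would use a settling assay read by optical density, which is cheap and transfers well between technicians, adding pellet dispersal for strains that stay suspended.

1. Grow three independent cultures per strain to the same growth phase, including a flaking and a uniform reference strain.
2. Wash and resuspend in PBS or quarter-strength Ringer's solution to an OD600 of about 0.6.
3. Put 4 mL into identical tubes, vortex for ten seconds and take a starting reading.
4. Leave undisturbed at a fixed temperature, then sample at a marked depth after one and four hours, using a separate tube for each time.
5. Calculate percentage aggregation as 100 × (1 − final OD/starting OD).

Settling measures the tendency to clump, so it is only a proxy for strength. To rank the flaking strains, add a shear step: compare gently inverted samples with ones vortexed at a fixed speed for 10, 30 and 60 seconds, reading the upper layer after five minutes. Stronger flakes release less turbidity.

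If the uniform strains barely settle, try a slow spin, starting around 100 × g for two minutes and adjusting until the references separate well. Some cells may cohere only once packed, so before scoring a strain negative, pellet it (about 3,200 × g, five minutes), roll the tube gently at a fixed speed without resuspending, and follow the liquid's OD600 for two hours. A smaller area under the curve suggests stronger cohesion. Packing can also affect this, so tune it on your references first.

Laser diffraction at increasing stirrer speeds is better for fine differences between flaking strains, if you have access to it. Check each strain once under an ordinary microscope, because long chains can settle without being sticky.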